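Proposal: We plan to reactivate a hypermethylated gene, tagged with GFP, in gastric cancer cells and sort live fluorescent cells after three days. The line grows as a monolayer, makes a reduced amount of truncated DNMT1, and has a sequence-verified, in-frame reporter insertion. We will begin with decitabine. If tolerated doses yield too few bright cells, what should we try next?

Review: Most readers would suspect a faulty insertion, but you have sequenced it. I would look at the engineered enzyme, since cutting back one capability often takes away another that uses the same structure. Tyrosine substitutions intended merely to prevent phosphorylation of a bacterial kinase probably break a subunit contact as well.

Your shortened DNMT1 may similarly have lost its hold on histone-modifying repressors. If you regard it purely as a weaker methyltransferase, you will try more demethylating agents and pass over drugs that might work alone.

In colorectal cells with scarce, truncated DNMT1, methylation can persist while silencing is weakened. EZH2, EED or class I HDAC inhibitors raise a reporter about tenfold or more without demethylating it, probably because scaffolding is lost. Whether your gastric line shares this needs testing. Try separate 72-hour dose series around 1 µM tazemetostat and 300 nM mocetinostat, with parental cells and vehicle controls, and bisulfite-sequence the promoter. If your line is primed, it should express the gene much more than its parent while remaining methylated, but probably less than with decitabine, so if sorting can wait, also try three days of decitabine followed by two days of either drug.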